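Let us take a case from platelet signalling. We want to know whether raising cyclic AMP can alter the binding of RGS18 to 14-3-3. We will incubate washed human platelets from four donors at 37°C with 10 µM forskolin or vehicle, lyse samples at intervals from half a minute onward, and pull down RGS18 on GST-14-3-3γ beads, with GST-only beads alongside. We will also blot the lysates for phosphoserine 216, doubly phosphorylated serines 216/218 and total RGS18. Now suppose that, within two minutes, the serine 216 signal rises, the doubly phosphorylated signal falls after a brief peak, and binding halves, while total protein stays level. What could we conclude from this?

Your treated and vehicle samples share donors, solvent and bait, so the first thing to consider is whether lysis affects them equally. Phosphatases could keep working in the extract, and the platelets' own 14-3-3 competes with the beads. To create a twofold difference, either would have to act very differently after forskolin. With rapid, cold lysis in phosphatase inhibitors and excess bait, that is unlikely, and the fall in doubly phosphorylated RGS18 independently fits a loss of binding. Level total protein and the GST-only beads address degradation and nonspecific sticking.

Forskolin also bypasses receptors and may raise cyclic AMP further than prostacyclin would. That matters for how large the response is in the circulation, but you are asking whether raising cyclic AMP can alter binding, for which direct cyclase activation is appropriate. A misleading answer would require an action independent of cyclic AMP, which is unlikely given 10 µM forskolin and rapid phosphorylation of a protein kinase A site.

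The two antibodies need not report separate quantities cleanly, since phosphate on serine 218 could affect recognition of serine 216. Its removal might therefore exaggerate the rise in the single-site signal. However, that would not readily explain the early peak in the doubly phosphorylated form, and it cannot affect a pull-down read with total RGS18 antibody.

You could conclude that raising cyclic AMP rapidly reduces the ability of platelet RGS18 to bind 14-3-3γ, by about half in this assay, without changing its abundance. The time course fits phosphorylation of serine 216 on molecules already carrying phosphoserine 218, followed by removal of the serine 218 phosphate that supports 14-3-3 binding. That sequence is the likeliest mechanism, although establishing causation would take site mutants or phosphatase inhibition. The answer to your stated question would be yes.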